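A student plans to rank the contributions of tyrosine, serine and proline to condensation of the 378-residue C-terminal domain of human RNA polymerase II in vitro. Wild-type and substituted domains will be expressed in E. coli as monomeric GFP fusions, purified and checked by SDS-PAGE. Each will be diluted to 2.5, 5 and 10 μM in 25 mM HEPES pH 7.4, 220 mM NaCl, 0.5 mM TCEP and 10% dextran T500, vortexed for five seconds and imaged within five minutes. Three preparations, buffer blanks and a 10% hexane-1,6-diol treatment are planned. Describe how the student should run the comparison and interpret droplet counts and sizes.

Dextran at 10% promotes condensation, so the concentrations needed for droplets are specific to this buffer. Every variant experiences the same crowding, however, so the comparison is fair.

The student should run variants alongside wild type, matching molar concentration, time after vortexing, focal plane and image threshold. Each preparation counts as one replicate. Counts and sizes should be combined as total droplet area, since fusion lowers counts while enlarging droplets. Blanks establish background, and dissolution by hexanediol supports reversible condensation. Substitutions that most raise the concentration needed for droplets and most reduce their area identify the largest contributors, with the ranking stated for the particular replacements and numbers of residues changed.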